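One band in a cesium chloride gradient can hold two different phages, I read today. If their densities and shapes are similar, neither banding nor electron microscopy separates them, and they are counted as one. Why they also stay together through plaque picking is unknown. What I take away is that things alike in the measured property pass for each other.

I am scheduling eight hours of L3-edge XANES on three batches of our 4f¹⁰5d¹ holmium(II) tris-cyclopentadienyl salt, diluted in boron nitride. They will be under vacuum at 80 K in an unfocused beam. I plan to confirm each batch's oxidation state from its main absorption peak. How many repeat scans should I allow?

I too would be identifying something by one number that its relative nearly shares. Peak energy is my density band: the added 5d electron lowers it by only about 0.5 eV. However often I repeated the scan, I could write off an intact batch as Ho(III).

The phage workers need sequencing, but my second property is already in the spectrum. The trivalent precursor has a faint shoulder near 8073 eV, 2–3 eV below its peak, which vanishes on reduction. It appears as an extra minimum in the second derivative.

So I will book the precursor and a 1:1 mixture first, with a calibration foil, and repeat until that minimum is reproducible in both, though weaker in the mixture. Each batch then gets enough scans to reach comparable noise, with the same grid and smoothing. If the minimum is absent in early and late scans, I will record "predominantly divalent", without a percentage.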